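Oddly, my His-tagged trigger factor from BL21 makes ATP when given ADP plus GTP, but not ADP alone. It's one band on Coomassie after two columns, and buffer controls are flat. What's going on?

Your prep most likely contains a trace of E. coli nucleoside diphosphate kinase (NDK), which can persist in trigger factor through purification that cleans other proteins. NDK transfers the terminal phosphate of GTP to ADP, which is exactly your pattern, whereas adenylate kinase would make ATP from ADP alone. Trigger factor has no known kinase activity, and a single Coomassie band doesn't exclude NDK. A 0.1% impurity in micromolar protein is nanomolar enzyme, enough for a strong signal.

The quickest check is to replace GTP with UTP or CTP, starting with about 0.1 mM ADP, 0.5 mM donor and 5 mM magnesium. NDK accepts either, so continued ATP production supports the diagnosis. Run each nucleotide pair without protein too, since stocks can contain ATP.

If the protein is only going into a translation mix that already contains NDK, you can use it as it is. If you need an NDK-free mix, leave trigger factor out, since translation doesn't require it and more columns may not help. Assay the ribosomes and other factors too, as they can also carry NDK. Cleanup is worthwhile when you need the chaperone itself and are measuring nucleotide turnover or need an NDK-free background.

To show that the activity belongs to a separate protein, assay every fraction across a gel filtration run and compare it with the trigger factor peak. Activity per milligram that changes across the peak points to a contaminant. Overlap is inconclusive, because NDK forms a roughly 60 kDa tetramer and trigger factor is about 48 kDa and dimerises. An empty-vector purification is informative if positive, but would miss any NDK bound to your chaperone, which is one possible but unproven reason it persists. Mass spectrometry on the solution, rather than the excised band, can identify it directly.

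For cleanup, rebind the protein to nickel resin and wash with 30 to 50 column volumes containing 0.5 to 1 M NaCl and 20 to 30 mM imidazole, though the activity may survive even stringent washing. Follow with a shallow anion exchange gradient, and pool by lowest kinase activity. If it persists, wash the bound protein with 6 to 8 M urea and refold by dialysis, which trigger factor tolerates well, then recheck its chaperone activity. The fallback is expression in an ndk deletion strain, bearing in mind that a T7 vector needs a source of T7 polymerase. Whichever route you take, assay each batch at twice its working concentration before treating it as clean.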